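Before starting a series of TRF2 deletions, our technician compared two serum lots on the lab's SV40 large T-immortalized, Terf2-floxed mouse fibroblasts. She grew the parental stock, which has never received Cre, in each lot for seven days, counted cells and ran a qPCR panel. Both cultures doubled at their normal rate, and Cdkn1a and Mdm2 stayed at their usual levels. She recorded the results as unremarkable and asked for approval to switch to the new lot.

Her reading is sound. A rise in p53 targets, with growth arrest, would be expected in this line under severe, persistent damage such as TRF2 loss, which can outweigh inhibition by large T. These cells never received Cre, so the floxed gene still supplies TRF2 and the telomeres remain capped. Steady growth and steady transcripts are just what she should see. Review the replicates and reference genes as usual, record the lot number, and approve the switch.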